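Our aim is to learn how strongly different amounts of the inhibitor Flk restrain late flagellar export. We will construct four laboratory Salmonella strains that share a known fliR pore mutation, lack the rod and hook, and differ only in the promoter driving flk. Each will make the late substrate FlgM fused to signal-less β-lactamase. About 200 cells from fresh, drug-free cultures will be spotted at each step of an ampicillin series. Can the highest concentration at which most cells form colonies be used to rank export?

Colonies on ampicillin come either from ordinary cells that export enough β-lactamase or from rare mutants that have gained resistance. If N cells are plated, a fraction p of ordinary cells survive, and resistant mutants have frequency f, the expected count is approximately Np + Nf.

In a selection, p is nearly zero and N is around a billion, so the second term supplies the colonies. That is how secY mutants emerge from rodless, hookless Salmonella carrying this fusion. Because their resistance does not need the flagellum, survivors of such selections are retested after deletion of the export gene fliP.

Here N is 200, and the cultures have had no ampicillin to enrich mutants. Even supposing f were one in a hundred thousand, Nf would be 0.002 per spot. An endpoint requiring most cells to grow is therefore set by p, a property of the constructed strain, however a rare mutant might achieve resistance.

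No fliP deletions or secY sequences are needed. Spot the four strains and rank them by their endpoints.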